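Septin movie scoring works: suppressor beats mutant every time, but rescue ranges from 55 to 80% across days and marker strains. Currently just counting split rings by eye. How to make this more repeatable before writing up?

Your result sounds solid, since the suppressor wins every time, and some of that spread is expected. With 50 cells per movie, sampling alone gives a 95% interval of roughly 13 percentage points either way. I would fix the scoring rule and rescore the existing movies blind before collecting more.

Define the denominator first. Include every cell that passes an independent landmark, such as spindle breakdown if you have a marker for it, with at least 30 minutes of movie remaining. Score each as split, disassembled without visible splitting, persistent or unscorable. Rescued cells can clear septins without forming two rings, so counting only splits can miss rescue. In Fiji, draw a line 3 to 5 pixels wide along the mother to bud axis. A reasonable starting definition of splitting is two peaks with a dip at least 25% below the weaker peak, after background subtraction, for two consecutive frames. Tune that on wild type, then lock it. Record time to splitting too, since delayed rescue can look like failure in a short movie. Have a colleague score about 50 coded cells, aiming for 90% agreement.

Next, plot the results by day and marker strain. If all strains move together, standardize culture density, induction or shift timing, temperature at the sample and light exposure. If one marker strain is consistently different, suspect the tag or the background. Septin fusions can alter ring stability, and standard W303 carries a defective bud4 allele that makes double rings unstable, so check BUD4 if there is W303 ancestry. Imaging strains often have it repaired, which can change whether suppressed cells finish dividing, so combine movies with DNA content or growth data only from strains with the same allele. Use one marker for the main comparison and show the other separately as confirmation.

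For the paper, aim for three or more independent days with 50 to 100 cells per strain, imaging wild type, mutant and suppressor together every 1 to 2 minutes. Show the paired daily values and report the mean difference with its confidence interval, treating days as the replicates. If the range remains 55 to 80%, simply report it.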